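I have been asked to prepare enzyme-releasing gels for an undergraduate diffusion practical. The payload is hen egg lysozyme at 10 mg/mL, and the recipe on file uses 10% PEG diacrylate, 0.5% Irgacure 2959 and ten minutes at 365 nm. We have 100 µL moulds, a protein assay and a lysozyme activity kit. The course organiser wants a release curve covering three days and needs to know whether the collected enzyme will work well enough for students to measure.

Most people would stir the enzyme into the precursor and cure it in place. Is there any reason for me to do otherwise?

That approach can fail badly with cytokines at tens of µg/mL. Radicals from the initiator probably damage or tether a limited amount of protein, and with so little present, that can be almost the whole dose. For such a payload I would cure and wash empty gels, then soak the protein in.

My loading is 10 mg/mL, however, which is hundreds of times higher. Each gel holds a full milligram, so losing a few micrograms would hardly register. Lysozyme at this concentration is also what the class will actually use, and I am not making it stand in for anything more dilute. Direct encapsulation is right, and I will proceed as follows.

1. I will dissolve the Irgacure at 0.5% w/v in PBS at 70 °C in the dark and let it cool.
2. I will add PEG diacrylate to 10% and lysozyme to 10 mg/mL, keeping some enzyme-free precursor for blanks.
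3. I will fill the moulds and cure for ten minutes at 365 nm with oxygen excluded.
4. Each gel will go straight into 2 mL PBS at 37 °C. I will collect and replace all the buffer at 1, 2, 4 and 6 hours, then daily until day three.
5. I will measure protein against lysozyme standards, subtracting the matching blank in case leached ingredients affect the assay.
6. I will multiply each concentration by its collected volume, add up the masses, and divide by the 1 mg loaded to obtain cumulative fractional release.
7. I will run the activity kit on the samples alongside fresh lysozyme at the same concentration.

The organiser can then choose the collection times that give students a comfortably measurable signal.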